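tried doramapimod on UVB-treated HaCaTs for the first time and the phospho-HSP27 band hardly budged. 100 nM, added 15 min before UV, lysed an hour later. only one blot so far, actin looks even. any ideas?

My best bet is that 15 minutes wasn't long enough. Doramapimod binds p38 unusually slowly, so at 100 nM much of the kinase may still have been free when the UV hit. Preincubate for 2 hours and keep the one hour harvest.

Next, if you irradiate in PBS and then add fresh medium, include the drug in both so that binding continues. The dose could also be marginal in serum, or the stock could be off, so use a fresh aliquot and try 300 nM too. I'd stay at or below 1 µM, since you increasingly hit JNK2 and the other p38 isoforms.

For the next blot, run unirradiated cells, UV with DMSO, your original condition, and 2 hour pretreatments at 100 nM, 300 nM and 1 µM. Add a UV lane with 10 µM SB203580 if you have it. If 100 nM now works, it was timing, and if only SB203580 works, replace the doramapimod. If UV barely raises the band over baseline, sort out the UV dose first.

Should neither drug work, probe for phospho-MK2 Thr334. Losing that while phospho-HSP27 persists points to another kinase, such as PKD if your antibody detects Ser82. It's also a better check than phospho-p38, which doesn't directly report activity.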